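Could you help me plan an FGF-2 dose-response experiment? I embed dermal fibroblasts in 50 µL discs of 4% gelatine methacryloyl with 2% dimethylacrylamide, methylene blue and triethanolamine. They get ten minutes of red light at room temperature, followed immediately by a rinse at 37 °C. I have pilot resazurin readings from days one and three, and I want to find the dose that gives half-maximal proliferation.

A curve fitted now could mistake recovery from chemical injury for stimulated growth. Short cures can leave most dimethylacrylamide free, and warmth greatly increases its toxicity, even during prompt rinsing.

Remake the discs, illuminating at 4 °C. Wash each twice for ten minutes in 3 mL of medium at 4 °C, change the medium, and only then incubate. Give every dose group the same chilling time, and measure stiffness, which precooling can raise. Evidence for cold protection is limited, so check survival on days 0, 1 and 7 before running your dose series.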